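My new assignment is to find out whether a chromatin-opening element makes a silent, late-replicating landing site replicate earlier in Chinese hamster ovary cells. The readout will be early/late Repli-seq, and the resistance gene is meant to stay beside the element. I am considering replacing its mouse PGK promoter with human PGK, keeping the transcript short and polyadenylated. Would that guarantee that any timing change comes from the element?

No, it wouldn't. The swap has a sound motive, because in mouse embryonic stem cells a short mouse PGK marker can advance a late domain, and a neighboring element can wrongly get the credit. Upstream of Ptn in those cells, the human PGK version causes no detectable advance. But I have another species, cell type and locus, so mouse PGK is a risk here and human PGK is unproven.

I can still start with human PGK. I must keep the unit short and terminated, since even that promoter advances timing when it drives the long mouse Ptn gene.

Then I need two independent clones with only the cassette at my landing site. I'll compare their log2(early/late) profiles with the parent's in 50-kb windows, separating alleles where possible and adding more S-phase fractions if a small, very late shift matters.

If they show no shift at the resolution I need, they become my baseline. If they shift beyond replicate variation, I'll try excising the marker and measure again before judging the element.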